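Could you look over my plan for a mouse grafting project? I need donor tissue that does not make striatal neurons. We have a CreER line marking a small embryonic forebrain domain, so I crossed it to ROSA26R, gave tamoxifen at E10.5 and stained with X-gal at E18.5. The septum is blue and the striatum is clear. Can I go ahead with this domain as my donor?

Hold off, because a clear striatum could still contain its descendants. First confirm efficient recombination before striatal neurons are born, and try earlier and later pulses. Suitable drivers make ROSA26R label most adult forebrain neurons, so suspect induction first.

Labs disagree about its completeness, however. Qualitatively, it seems to miss some Fgf8-CreER and Fgf17-CreER neurons even at E18.5, for unknown reasons. Test your line by crossing it separately to Tau-lox-STOP-lox-mGFP-IRES-nLacZ, which reports neurons but misses progenitors. Match tamoxifen, age and section levels. Striatal label from this domain would disqualify your donor.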